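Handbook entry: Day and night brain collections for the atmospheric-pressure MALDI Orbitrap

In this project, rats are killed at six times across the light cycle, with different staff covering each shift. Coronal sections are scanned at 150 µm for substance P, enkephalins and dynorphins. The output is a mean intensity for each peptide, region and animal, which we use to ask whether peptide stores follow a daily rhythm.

1. Bring the conductive heat stabilizer to 95 °C before each collection. Snap-freezing alone leaves peptidases able to work, and an Orbitrap cannot recover what they have cut.
2. Load the brain whole and fresh, and begin heating within a minute of decapitation. Use an identical delay on every shift, since unequal breakdown could imitate a rhythm.
3. Evacuate the holder and choose the structure-preserving program for fresh tissue. This improves thermal contact while limiting compression.
4. Let the thickness-dependent cycle finish, because enzymes in the core must also be inactivated.
5. Only now freeze the brain, and keep it at −80 °C. Many intact peptides should give roughly two to six times more signal than with freezing alone.
6. Accept mild flattening, drying and small holes, which are tolerable at 150 µm. Test the morphology before attempting much finer scans.
7. Pilot the procedure beside snap-frozen brains, because the gain is only roughly known and varies by peptide and region. In each region, divide substance P(1–9) intensity by intact substance P intensity. The fragment should fall as the parent rises, whereas better sensitivity would lift both.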